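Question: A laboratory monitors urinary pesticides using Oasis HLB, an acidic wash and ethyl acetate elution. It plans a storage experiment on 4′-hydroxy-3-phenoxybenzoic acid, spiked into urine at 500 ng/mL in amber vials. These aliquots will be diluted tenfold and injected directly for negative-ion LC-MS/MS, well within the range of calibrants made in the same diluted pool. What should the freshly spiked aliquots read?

Model answer: A new analyte raises the question of whether preparation sets part of it aside, since measurements on retained material omit whatever was rejected. In brain imaging, likewise, head motion averaged after deleting corrupted frames leaves out the worst movements.

The laboratory's monitoring method would indeed lose roughly 90% of this phenolic acid, which Bond Elut Plexa recovers well. Adding it to that method would call for comparing sorbents.

But selective loss needs a separation, and these aliquots never touch a cartridge. Dilution leaves no fraction behind, and the matched calibrants account for ion suppression. Expect about 500 ng/mL after multiplying by the dilution factor of ten, and run the experiment as planned.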